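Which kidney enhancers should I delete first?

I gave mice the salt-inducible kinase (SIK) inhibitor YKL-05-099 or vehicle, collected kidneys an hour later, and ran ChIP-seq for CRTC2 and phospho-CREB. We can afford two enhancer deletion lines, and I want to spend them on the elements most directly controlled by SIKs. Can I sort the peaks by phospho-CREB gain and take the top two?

Measure serum parathyroid hormone (PTH) and repeat the ChIP with a structurally unrelated inhibitor before choosing. SIK inhibition frees CRTC2 and should barely change phospho-CREB. However, YKL-05-099 can raise PTH, which can lift enhancer phospho-CREB severalfold, so your list might rank PTH responsiveness.

Sample PTH and FGF23, which opposes it at Cyp27b1, from 30 minutes to 24 hours. Include one and three hours, since labs disagree on whether SIK inhibitors raise PTH and you need your own answer. Normal calcium does not exclude a rise.

Compare matched vehicles, PTH, your drug, and SK-124, checking that SK-124 recruits CRTC2 while leaving PTH flat. Harvest the PTH group at 30 minutes, because its kidney phospho-CREB signal can vanish by 60.

At each enhancer, divide treated by vehicle normalized read density, watching for tiny baseline counts. Delete elements where both inhibitors recruit CRTC2. Gains confined to PTH and YKL-05-099 are probably hormonal, although potency or off-target differences remain possible until you show that PTH receptor blockade removes them.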